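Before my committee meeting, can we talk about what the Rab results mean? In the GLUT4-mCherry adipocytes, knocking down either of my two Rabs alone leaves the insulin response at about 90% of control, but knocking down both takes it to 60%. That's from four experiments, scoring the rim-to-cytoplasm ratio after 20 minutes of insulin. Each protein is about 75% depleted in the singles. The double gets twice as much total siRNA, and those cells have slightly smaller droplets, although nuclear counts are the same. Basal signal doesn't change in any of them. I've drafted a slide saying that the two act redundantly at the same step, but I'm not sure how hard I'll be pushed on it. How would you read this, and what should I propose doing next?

Your result fits redundancy, but it doesn't show that the Rabs act at the same step, and I'd expect to be pushed on that. Two independent effects of 90% predict about 81%, so 60% suggests synergy. Parallel routes, or partial blocks at successive steps, could also produce it, especially with a quarter of each protein remaining. Tagged GLUT4 can also understate knockdown effects despite a normal insulin response, so either Rab alone may matter more than it appears. I'd title the slide "Combined depletion impairs GLUT4-mCherry translocation more than either alone, consistent with overlapping functions."

Before the meeting, plot the double against the product of the singles for each of the four experiments, and test the interaction on log-transformed responses with experiment as a block. If the singles are noisy, the gap may be less convincing than it looks.

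I'd propose these experiments, in order:

- Match the total siRNA, since this is the most obvious objection. Top up the singles with non-targeting siRNA, use a full-dose control and blot both Rabs in the double. Equal nuclear counts argue against cell loss, but not subtler stress.
- Repeat the singles and double in parental adipocytes with comparable depletion, since your reporter may or may not be blunted. Stain endogenous surface GLUT4 on live, cold cells (LM048 for mouse), or use plasma membrane fractionation supported by deoxyglucose uptake. Surface staining also excludes unfused vesicles, which rim signal includes. A large defect with either single would weaken the case for redundancy.
- Check the adipocytes themselves. Smaller droplets could mean weaker differentiation and can also alter a rim-to-cytoplasm ratio. Blot for PPARγ, total GLUT4 and insulin-stimulated phospho-Akt, and knock down after differentiation if you don't already. You can compare cells with similar droplet sizes in your existing images now.
- Rescue the double with each siRNA-resistant Rab at near-endogenous levels. Recovery to about 90% with either would be strong evidence for specificity. A second siRNA pair is the quicker alternative.

If the synergy survives, locate the step with an insulin time course and TIRF, ideally using a pHluorin reporter to separate arrival from fusion, once you've checked that it reproduces the endogenous defect. A single shared defect, together with a common effector, would justify your original wording. If the synergy disappears with matched siRNA, dose was the likely explanation.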